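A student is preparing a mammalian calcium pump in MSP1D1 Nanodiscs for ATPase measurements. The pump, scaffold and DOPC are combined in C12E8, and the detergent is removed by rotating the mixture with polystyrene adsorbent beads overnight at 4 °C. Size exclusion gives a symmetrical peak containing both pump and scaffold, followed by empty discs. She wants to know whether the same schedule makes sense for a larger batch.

Most people would simply scale up the overnight cold incubation, and following how the peak arises shows that this is sound.

A disc forms when lipid and scaffold rearrange as detergent leaves. Its quality should therefore depend on whether rearrangement keeps up with removal. Cooling slows lipid exchange, even in a fluid lipid such as DOPC. If removal remains fast, fewer uniform discs should form, and the column peak should become low and broad. This is the likely, though unproven, reason that assembly with a single dose of methyl-β-cyclodextrin suffers in the cold and calls for 10–15 minutes at 30 °C.

Here, however, beads take up the detergent gradually over hours. The rapid capture on which that argument depends is absent, and DOPC is above its phase transition at 4 °C. Nothing in this reasoning calls for heating the pump.

She should keep the component ratios and the amount of beads per detergent constant, rotate overnight at 4 °C, remove the beads and clarify the sample. She can then run the column as before and pool the fractions containing both proteins.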